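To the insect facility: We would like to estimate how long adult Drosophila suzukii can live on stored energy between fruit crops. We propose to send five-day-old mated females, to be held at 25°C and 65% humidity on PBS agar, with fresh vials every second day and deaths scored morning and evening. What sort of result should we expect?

Drying out is the usual fear in these assays, but fresh agar and controlled humidity should prevent it.

Our hesitation is that you would be timing one shortage while imposing several other changes. An animal dies of whatever becomes intolerable first, so its survival measures a particular store only if nothing else cuts in earlier. Your intended shortage is energy, but PBS also brings a sodium chloride load, its own pH and an absence of trace metals. You may get a tidy curve spanning a few days and conclude that flies cannot bridge a gap that their reserves would cover.

In D. melanogaster, survival on PBS does understate how long reserves can last. Keeping the holidic diet's salts, trace metals and buffer extends it, at best to about ten days at 29°C, and exposes late lipid changes. The evidence is thin and the responsible difference unidentified, so for your species this is a suspicion, and we can't offer a number.

We suggest dividing one cohort among PBS agar, water agar and that mineral base in 2% agar. Add a fourth group on the base without acetic acid, at matched pH, because the acid supplies about 10 kcal/L. If any calorie-free medium outlasts PBS, the PBS time does not reflect reserves alone. Please also send spare females so that we can measure triglyceride and glycogen near death.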